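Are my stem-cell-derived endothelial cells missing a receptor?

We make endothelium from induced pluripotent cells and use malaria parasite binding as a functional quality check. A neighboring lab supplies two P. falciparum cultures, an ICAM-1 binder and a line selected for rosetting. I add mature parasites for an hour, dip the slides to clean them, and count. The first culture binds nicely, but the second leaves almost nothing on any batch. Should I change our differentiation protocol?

Most people would first pipette the rosettes apart or enrich the infected cells on a magnet. Unfortunately, rosettes come straight back, and purified infected cells gather into large aggregates that fail to bind. Heparin disperses rosettes but may block adhesion too. Your endothelium could be fine, with rosette partners simply covering the parasite's adhesin, PfEMP1.

The two changes that matter are starting with rings, which settle before they can rosette, and letting gravity do the washing.

1. Plate your cells on fibronectin-coated eight-well slides at least 48 hours beforehand, aiming above 70% confluence.
2. Confirm at least 60% rosetting in the previous parasite cycle, since you cannot score it in rings.
3. Give each well 500 µL of synchronized, unpurified rings at 5% parasitemia and 1% hematocrit in endothelial medium. Leave out any heparin supplement.
4. Coculture overnight at 37°C in 5% CO₂. Use pilot smears to verify normal growth and time the finish for pigmented trophozoites.
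5. Take off the chambers and lay the slide face down on small supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. The binding is fragile enough that dipping can undo it.
6. Fix for an hour in 2% glutaraldehyde and stain with Giemsa. Most uninfected partners will be lost, so don't expect whole rosettes.
7. Count at least ten positions chosen beforehand, and divide total bound infected cells by total area in mm². Binding tends to be patchy, so add fields if the estimate wanders.

The evidence comes largely from one parasite line, and other labs have had mixed outcomes, so test this on your own cells. Run binding and nonbinding nonrosetting lines from both stages with the same wash. Immunostain for the rosetting variant in case a nonrosetting minority is doing the binding. Even a clear positive shows only static adhesion and does not establish sequestration in vivo.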